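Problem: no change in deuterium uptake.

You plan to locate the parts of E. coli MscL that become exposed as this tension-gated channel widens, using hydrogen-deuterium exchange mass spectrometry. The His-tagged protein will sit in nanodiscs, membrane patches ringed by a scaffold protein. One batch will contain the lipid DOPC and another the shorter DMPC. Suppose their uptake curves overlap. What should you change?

Most people would try longer labeling times, trusting the thin membrane to have flattened the channel. But E. coli MscL stays closed in both DMPC and DOPC nanodiscs, so this would still compare two closed samples. It flattens and partly expands in discs of DSPC, a long, saturated lipid.

Replace DMPC with DSPC and keep DOPC as the reference. Combine channel, untagged MSP1D1 scaffold and detergent-dissolved lipid at 1:1:80 by moles for 40 minutes at room temperature. Remove detergent with Bio-Beads overnight at 4 °C, then purify on nickel resin.

Before the full exchange series, image both batches briefly by cryo-electron microscopy. Look for a shorter membrane-spanning region in averaged DSPC side views. Expansion differs among particles, so uptake will reflect a mixture.

"That seems backward. Does anybody know why the long lipid does it?"

The reason is unsettled. DSPC might become thin inside a disc, or discs might hold too little of it and stretch the channel. Either way, make the DSPC batch, and run the series once it alone shows flattening.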